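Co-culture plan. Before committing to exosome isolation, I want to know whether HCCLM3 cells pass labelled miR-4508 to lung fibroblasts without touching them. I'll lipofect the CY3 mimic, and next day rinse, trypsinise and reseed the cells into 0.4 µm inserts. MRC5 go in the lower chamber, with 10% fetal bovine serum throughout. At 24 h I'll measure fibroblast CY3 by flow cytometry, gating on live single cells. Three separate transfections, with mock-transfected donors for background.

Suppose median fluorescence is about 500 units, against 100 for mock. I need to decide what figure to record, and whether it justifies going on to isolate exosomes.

If this result misled you, the likeliest reason would be something that mock donors cannot reveal, because they contain no CY3. Leftover lipoplexes could cross a 0.4 µm membrane and transfect the fibroblasts directly. That would be a serious concern if you transfected in the inserts, but rinsing, trypsinising and reseeding remove the medium, the coated plastic and much of the surface-bound material. Enough residue to shift the whole population's median fivefold is less likely than release from the loaded donors.

The other blind spot is what those donors release. Flow cytometry cannot distinguish intact mimic in exosomes from labelled fragments or internalised lipoplexes expelled again. These could contribute appreciably, but resolving the carrier is the purpose of your next experiment, so they limit the claim without defeating the screen.

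Record about 400 units above mock, or fivefold background, for each transfection as applicable, and describe it as contact-independent transfer of CY3 signal. It is neither a transfer efficiency nor a fivefold rise in miR-4508. A consistent shift justifies a pilot exosome isolation. Use vesicle-depleted serum, compare vesicle and depleted fractions, and assay intact miR-4508 after RNase with and without detergent. Include a cell-free lipoplex preparation and untransfected donors, since lipoplexes can co-purify and protect RNA too.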